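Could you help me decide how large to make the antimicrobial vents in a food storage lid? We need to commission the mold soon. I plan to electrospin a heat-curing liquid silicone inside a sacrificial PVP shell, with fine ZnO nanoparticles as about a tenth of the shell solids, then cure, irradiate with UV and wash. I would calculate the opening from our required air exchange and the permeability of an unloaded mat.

Hold off on the mold, because I'd bet those vents would barely breathe. With Sylgard 184 cores and PVP spun from methanol, that much ZnO under 50 nm leaves a practically airtight film after your sequence. The fibers look fine with the shell on, and washing removes much of the ZnO. My main suspicion is that the pores tighten or shut.

For your silicone, my first try would be adding ZnO last. Spin without particles, collect at 100 °C, hold there for 24 hours more, and give three 5 mL ethanol rinses. Put a 6 cm mat in 9.1 mL of 0.108 mg/mL ZnO in isopropanol under 365 nm light, at 5 mW/cm² for two hours. On Sylgard 184, this keeps more ZnO, kills bacteria under UV and usually preserves airflow. Should switching be expensive, first compare washed mats spun with and without shell particles.

Measure finished, washed mats beside several plain ones at your working pressure. Divide the required flow by the treated mats' flow per unit area, and base the mold on that opening.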